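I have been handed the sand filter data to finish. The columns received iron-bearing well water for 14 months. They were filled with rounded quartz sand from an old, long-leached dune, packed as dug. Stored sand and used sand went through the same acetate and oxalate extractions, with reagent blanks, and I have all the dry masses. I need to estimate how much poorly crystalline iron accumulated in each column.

Can I treat the stored sand as a steady background? I could not if it were freshly crushed rock, whose initial extractability fades with leaching and can drag a before-and-after difference below zero. These grains never went through a crusher, though, and their surfaces were leached long before we collected them. There is no fresh reactivity to lose. I will convert the blank-corrected oxalate results to moles per column, subtract stored from used, and report the accumulated oxalate-extractable iron as the usual estimate of poorly crystalline iron retained.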